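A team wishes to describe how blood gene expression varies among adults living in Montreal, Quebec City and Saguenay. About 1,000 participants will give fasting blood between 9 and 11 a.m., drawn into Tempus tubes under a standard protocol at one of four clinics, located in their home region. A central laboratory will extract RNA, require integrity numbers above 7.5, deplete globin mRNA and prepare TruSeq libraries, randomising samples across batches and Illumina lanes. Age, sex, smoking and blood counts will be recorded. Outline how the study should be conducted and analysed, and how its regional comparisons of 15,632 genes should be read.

Because clinic is tied to region, it is worth following a leukocyte through collection. It circulates in a fasting donor in mid-morning, passes through the needle and is lysed within seconds of mixing with Tempus reagent. Transcription stops and its RNA is stabilised, so it cannot respond to bench waits or transport. Clinic handling would have to involve consistently poor mixing or storage to imitate broad regional differences. The shared protocol and integrity threshold make that unlikely.

Before the draw, the cell can still respond to exertion, infection or season. Your fasting window and blood counts cover much of the short-term variation, and recruiting across the same months with a standard seated rest should keep the remainder small.

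I would proceed as planned, logging collection dates, storage and RNA quality. Normalise the counts and model region with age, sex, smoking, cell counts and batch, controlling the false discovery rate across the 15,632 genes. Clinic cannot be fitted independently of region, but you can compare the two clinics sharing one. Report effect sizes with and without cell-count adjustment. Read the results as real expression differences among the sampled regional populations, which may reflect environment, lifestyle or ancestry without establishing which is responsible.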